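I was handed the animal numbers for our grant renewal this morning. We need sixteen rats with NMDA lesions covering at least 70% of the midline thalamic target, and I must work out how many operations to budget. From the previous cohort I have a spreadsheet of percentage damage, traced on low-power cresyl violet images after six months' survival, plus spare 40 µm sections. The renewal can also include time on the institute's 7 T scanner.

The natural first move is to count the spreadsheet rows above 70% and divide sixteen by that success rate. But that could make me order far too many rats. Cresyl violet shows glia along with neurons, and low-power outlines catch only about half the neuronal loss. At six months they catch less still, probably because gliosis has subsided. Some of our recorded failures may be good lesions, so remeasuring comes first.

1. I will block the spare sections and apply mouse anti-NeuN at 1:2000 for 18 hours at room temperature, then biotinylated secondary at 1:500 for an hour, avidin-biotin peroxidase and diaminobenzidine.
2. Beginning at random, I will trace the neuron-free zone, with its gliosis, on every fourth section. Volume is total area × 0.16 mm. A Gundersen-Jensen coefficient of error over 7% means I need denser sampling.
3. I will measure an intact structure in both stains to check shrinkage, and compare spared volume with shams wherever tissue has collapsed.
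4. I will recalculate target coverage and find the fraction, p, that qualifies. The budget is 16/p operations, rounded up, plus controls and a margin for losses and uncertainty.
5. I will cost a T2-weighted scan for each new rat one hour after infusion, when the bright region is clear and largest. We will check the needle tip and multiply summed bright area by slice spacing. Vehicle gives almost no signal, so weak signal will flag likely failures before months of housing.

The scan cannot certify 70% coverage. Bright volume is around five times final volume, with too much scatter to rescale, so NeuN must decide final inclusion.

The evidence is narrow, and other groups have had mixed results. I will therefore budget a pilot, including vehicle rats, to set our scan cutoff against our own histology.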